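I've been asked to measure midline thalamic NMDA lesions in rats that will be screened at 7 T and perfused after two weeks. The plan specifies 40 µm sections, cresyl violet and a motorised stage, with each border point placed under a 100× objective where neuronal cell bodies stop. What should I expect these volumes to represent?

A stain that shows several cell types can hide the loss of one, provided I can't tell them apart. That may be why low-power tracing can yield half the NeuN volume, or less after months, while one-hour T2, though a useful screen, runs about fivefold high. Reports are mixed, so I'd check before trusting either for size.

But my borders will be placed at 100×, where neuronal cytoplasm and nucleoli distinguish neurons from small glial nuclei. I won't be judging overall staining density. I expect the volumes to represent the neuron-free zone, and I'll trace as specified, multiplying summed area by section spacing without any correction factor.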